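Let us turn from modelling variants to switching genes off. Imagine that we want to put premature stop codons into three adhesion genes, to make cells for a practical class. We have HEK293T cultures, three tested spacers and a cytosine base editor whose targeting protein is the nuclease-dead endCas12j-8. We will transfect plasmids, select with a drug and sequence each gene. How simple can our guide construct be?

A quick answer would wrongly rule out the simplest one. You recall that Cas12j needs RuvC to cut up an array in a test tube, you see that ours is inactive, and you start adding tRNAs. But in transfected HEK293T cells, this editor reaches three targets from repeats and spacers alone, with no ribozyme anywhere. One HDV ribozyme at the tail gives you the version known to perform about like separate guides, so keep it if you want that assurance. Otherwise, draw one U6 promoter, then repeat, spacer, repeat, spacer, repeat, spacer, and clone that.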